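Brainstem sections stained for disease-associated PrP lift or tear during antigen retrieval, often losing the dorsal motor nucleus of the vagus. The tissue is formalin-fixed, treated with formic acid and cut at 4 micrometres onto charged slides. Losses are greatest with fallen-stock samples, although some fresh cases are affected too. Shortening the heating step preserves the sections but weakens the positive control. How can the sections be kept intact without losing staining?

Keep the heating step that gives good staining and improve adhesion first. Trapped water is the likeliest correctable cause, with autolysis and formic acid making the tissue more fragile.

1. Float sections on clean distilled water without gelatin, drain upright, dry overnight at 37°C, then bake for an hour at 60°C.
2. Try a fresh batch of high-adhesion slides, such as Superfrost Plus Gold, or silane-coated slides.
3. If blocks are soft or tear during cutting, improve fixation and processing. Fix 3 mm slices thoroughly, wash well after formic acid, and return them to formalin for about 24 hours before processing.
4. Prevent boiling and thermal shock by letting pressure fall naturally and cooling slides in the buffer for 20 to 30 minutes. Rinse gently, and use citrate at about pH 6 if your buffer is alkaline.

Compare your current method with longer drying, better slides and both together, using serial sections from one fresh and two autolysed cases. Include a weak positive to reveal any loss of sensitivity.

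If sections still lift, try 95 to 98°C for 30 to 40 minutes, validating it against your current retrieval. For badly autolysed cases, cut spares and use Western blot on unfixed tissue. A negative section missing the dorsal motor nucleus should be reported as inadequate.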